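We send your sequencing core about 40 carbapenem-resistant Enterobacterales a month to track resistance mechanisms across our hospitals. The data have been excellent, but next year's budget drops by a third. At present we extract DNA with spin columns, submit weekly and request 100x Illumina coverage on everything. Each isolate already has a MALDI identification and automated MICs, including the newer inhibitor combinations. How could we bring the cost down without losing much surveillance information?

I'd sequence about 25 isolates a month instead of 40, at around 50x, in monthly batches. Library preparation usually costs more than the reads for a bacterial genome, so halving coverage alone is unlikely to save a third.

Use your identifications and MICs to choose them, adding a carbapenemase lateral flow test or PCR where the result would change the decision. Don't skip that test just because ceftazidime-avibactam is susceptible, since some NDM and VIM producers test susceptible too.

- Always sequence unusual isolates, including new combinations of species and carbapenemase at a hospital, suspected dual producers and unexplained resistance to newer agents, such as ceftazidime-avibactam resistance without a metallo-beta-lactamase.
- Skip repeats of the same species from the same patient within about 90 days, unless the susceptibility pattern changes meaningfully.
- Reserve eight to ten places for a random sample of the remainder, spread across hospitals, because new clones can hide behind familiar MICs. Record the sampling fractions so you can weight prevalence estimates.
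- Freeze everything, so you can go back if a cluster emerges.

Coverage of 50x is generally enough for resistance genes, sequence types, porin mutations and routine clustering. Monthly submission saves money mainly where there are batch charges, so go fortnightly if infection control acts on the results, and keep an urgent route for outbreaks. I'd keep the spin columns unless labour is a major cost, in which case plate-based magnetic beads are worth trying.

Before committing, apply these rules to last year's isolates and count the mechanisms and clusters you would have missed. Downsample 20 to 30 of those genomes to 50x as well, to confirm that the calls hold. The main loss will be detail on transmission, so if that matters most, sequence every first patient isolate and look at reduced-volume libraries instead.

For the budget, request quotes for both 25 and 40 isolates at 50x, and add any extra screening to the comparison, since lateral flow tests can eat into the saving.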